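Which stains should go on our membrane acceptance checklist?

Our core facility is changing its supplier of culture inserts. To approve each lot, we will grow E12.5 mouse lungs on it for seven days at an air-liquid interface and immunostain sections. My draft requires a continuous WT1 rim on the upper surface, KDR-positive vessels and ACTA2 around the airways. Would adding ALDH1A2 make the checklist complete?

Best answer: Take the rim requirement out, or you could reject perfectly good inserts. After a week in this kind of culture, healthy lungs cannot be counted on to show the embryonic WT1 pattern, even on the side facing the air. ALDH1A2 is also unfaithful, so it provides no backup. KDR can fail too, while endothelium remains demonstrable with EMCN.

Build the checklist around EMCN for vessels, ACTA2 or TAGLN for smooth muscle, and POSTN for fibroblast matrix. Then stain several independent day-seven cultures from your trusted inserts alongside uncultured E14.5 lung. If a marker works in the uncultured tissue but fails in the explants, that points to culture itself. Retain only stains that consistently label the right structures in those explants.

The evidence for these failures is limited and qualitative, so let that run settle your panel. Unless it validates the mesothelial markers, print "mesothelium not assessable" on the form. Finally, have someone grade coded slides from trusted inserts. If they fail, fix the checklist before judging any new lot.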